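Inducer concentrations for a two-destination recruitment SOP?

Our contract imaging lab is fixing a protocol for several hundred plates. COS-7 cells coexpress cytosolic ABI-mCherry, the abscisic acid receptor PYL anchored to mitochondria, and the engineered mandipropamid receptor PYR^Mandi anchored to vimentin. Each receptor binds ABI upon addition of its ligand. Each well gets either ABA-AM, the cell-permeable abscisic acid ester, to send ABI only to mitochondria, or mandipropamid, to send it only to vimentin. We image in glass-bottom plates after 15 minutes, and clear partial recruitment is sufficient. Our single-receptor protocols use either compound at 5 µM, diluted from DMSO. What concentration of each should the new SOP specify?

The 5 µM precedent shows that each compound recruits ABI when its own receptor is the only one present. It says nothing about selectivity, because a fully specific ligand and one that activates both receptors would give identical images in those experiments. The new protocol depends on exactly the property that was never tested.

The strongest rival to correct targeting is therefore cross-activation. The mandipropamid receptor is a remodelled abscisic acid receptor, and both recruit the same partner. Its pocket mutations should greatly weaken abscisic acid binding, but weakened binding can still matter at high exposure. ABA-AM enters readily and is cleaved to a charged acid that escapes slowly, so the intracellular concentration may substantially exceed the bath concentration. ABI binding then stabilizes the occupied receptor. Unwanted vimentin recruitment is thus a credible risk at 5 µM. The reverse error is less likely, since the unmodified PYL pocket accommodates mandipropamid poorly.

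Ligand-independent binding could also put ABI on the wrong structure, but that depends on expression and would not be cured by changing the dose. Perinuclear overlap between mitochondria and vimentin could mimic mistargeting, although the flat periphery of COS-7 cells separates puncta and tubules from long filaments reasonably well. Solvent effects are negligible at ordinary dilutions.

The cost of reducing the dose is slower or incomplete recruitment, which this assay tolerates. Mandipropamid is permeable and acts at nanomolar concentrations, while ester trapping should let submicromolar ABA-AM accumulate usefully over 15 minutes. Glass bottoms and a short incubation give little reason to expect severe compound loss. Saturation would buy signal you do not need at the possible expense of specificity you do.

Specify 200 nM ABA-AM and 100 nM mandipropamid, with matched DMSO. I am fairly confident these will give clear recruitment at 15 minutes, although the exact values are judgments and cross-activation at 5 µM is an unproven risk. Score both destinations for each ligand on the first plate before releasing the remainder.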